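A hasty reader might call angiotensin II inactive when it fails to suppress a lipase gene in cultured rat visceral fat. Yet fat collected six hours after lights-on responds where dawn samples don't, probably because it holds more of a signalling protein.

Diatoms also reflect their past. Those grown with a little bacterial broth yield more colonies after DNA transfer than equal numbers grown without it, possibly through altered physiology. In each case, preparation helps decide the outcome.

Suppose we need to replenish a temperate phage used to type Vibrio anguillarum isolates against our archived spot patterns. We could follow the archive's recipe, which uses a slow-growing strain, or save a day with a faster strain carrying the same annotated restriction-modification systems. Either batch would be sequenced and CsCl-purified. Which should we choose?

The shortcut changes a living reagent's origin, which can show through an unchanged test. Like collection hour or growth medium, the producing strain could alter the readout, making familiar bacteria look like new types. The direction cannot be foreseen without data.

Follow the archive's recipe. Another host can shift spot-test range severalfold, even with identical phage genomes, purified particles and matching defence genes.

1. Grow the phage on the original strain, and write that strain on the tube.
2. Before any switch, spot stocks from both hosts on the reference panel at equal titre, in triplicate.
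3. Calculate Dice similarity: twice the number of strains inhibited by both, divided by the sum of the two stocks' totals.
4. Treat stocks that reproducibly disagree as separate typing reagents.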